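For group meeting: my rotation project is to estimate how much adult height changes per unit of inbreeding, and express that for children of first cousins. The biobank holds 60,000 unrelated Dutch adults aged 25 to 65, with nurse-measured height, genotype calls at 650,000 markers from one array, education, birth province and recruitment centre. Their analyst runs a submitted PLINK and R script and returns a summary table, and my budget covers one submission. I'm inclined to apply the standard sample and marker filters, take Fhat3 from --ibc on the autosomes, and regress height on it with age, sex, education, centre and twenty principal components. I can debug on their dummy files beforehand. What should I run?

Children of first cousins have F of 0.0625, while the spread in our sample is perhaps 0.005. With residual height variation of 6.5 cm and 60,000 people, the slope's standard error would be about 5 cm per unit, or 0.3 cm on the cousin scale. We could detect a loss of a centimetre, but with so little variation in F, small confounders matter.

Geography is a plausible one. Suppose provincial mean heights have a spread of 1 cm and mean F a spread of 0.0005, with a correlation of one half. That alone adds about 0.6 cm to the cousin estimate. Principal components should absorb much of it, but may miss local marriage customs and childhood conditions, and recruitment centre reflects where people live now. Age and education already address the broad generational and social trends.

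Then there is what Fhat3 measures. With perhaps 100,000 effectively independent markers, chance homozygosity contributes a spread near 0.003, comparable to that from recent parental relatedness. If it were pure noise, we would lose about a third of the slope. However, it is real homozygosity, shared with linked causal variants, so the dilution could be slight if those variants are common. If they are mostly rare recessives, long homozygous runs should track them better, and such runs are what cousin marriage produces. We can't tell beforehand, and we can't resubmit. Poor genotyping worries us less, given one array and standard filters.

So which measure would still answer our question under either possibility? Long runs are inherited from a shared ancestor, making common and rare variants homozygous alike, just as in children of cousins. Their slope should carry over in both cases, whereas the Fhat3 slope risks being too shallow if rare variants matter. That favours runs, even at some cost in precision.

We'll make the autosomal fraction in runs above 1.5 Mb our primary predictor, using --homozyg on unpruned calls, and add birth province to the planned covariates. Neither estimator is agreed to win everywhere, so the same script will check the choice by fitting Fhat3 alone and both together, and returning their variances. If dilution is at work, the Fhat3 slope should shrink roughly by the ratio of the run variance to its own, and runs should carry most of the joint effect. After debugging on the dummy files, we'll submit once and report the run-based slope and interval, per unit and multiplied by 0.0625.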